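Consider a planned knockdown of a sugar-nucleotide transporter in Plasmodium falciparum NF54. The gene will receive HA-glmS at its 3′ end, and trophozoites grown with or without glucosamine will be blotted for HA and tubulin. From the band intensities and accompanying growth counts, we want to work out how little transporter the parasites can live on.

Start with what sets the amount in each lane. Let P be the transporter level in the untreated parent. Inserting the cassette multiplies this by some factor b, so the untreated clone contains U = bP. Glucosamine leaves a fraction f, so the treated clone contains T = fbP.

The anti-HA comparison yields T/U = f. The factor b cancels, and no amount of replication will recover it. Our question, however, concerns the share of the normal supply that remains:

T/P = b × f.

Quoting f alone therefore assumes that b equals one. At pfut in 3D7 trophozoites, b exceeds two, so an f of about one third corresponds to roughly three quarters of the parental protein. Values across other genes, strains and stages are not established, and we must measure b for this transporter.

The procedure follows from the terms.

1. To obtain P, U and T, grow the parent beside the tagged clones, each with and without 5 mM glucosamine. The treated parent tests for effects of the sugar itself.

2. To keep developmental differences out of the ratios, match stages when harvesting at about 120 hours. Tagged clones may run behind.

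3. To put all three amounts on one scale, probe with an antibody against the native transporter and divide by tubulin. This is the essential change, since P is invisible to anti-HA. Efficiency-corrected RT-qPCR in the coding region is a fallback, though it measures RNA as a proxy.

4. Calculate b = U/P and f = T/U, and report them with their product.

5. To connect amount with phenotype, follow all four conditions through three cycles, as changes in cycle length can emerge late.

If b is about one, untreated growth matches and the parent is unaffected by glucosamine, use f as usual. Otherwise, interpret the results against the parent. Should b × f remain near one, turn to stronger depletion or conditional deletion before stating what the parasites can live on.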